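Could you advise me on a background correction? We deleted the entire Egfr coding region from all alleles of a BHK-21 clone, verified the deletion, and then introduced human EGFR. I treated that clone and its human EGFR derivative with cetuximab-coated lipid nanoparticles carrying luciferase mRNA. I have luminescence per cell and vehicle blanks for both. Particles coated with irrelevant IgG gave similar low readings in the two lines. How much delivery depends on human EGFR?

Most people would first subtract the parental reading, and here that is correct. Remove each line's vehicle blank, then calculate engineered minus parental. Divide by the blank-corrected engineered reading to get the dependent fraction.

Parental hamster cells can overstate background when the targeting antibody recognizes their own EGFR, in which case you need to measure background by competition with free antibody. Your starting clone has no Egfr gene, so that route is absent. The irrelevant IgG particles also indicate comparable nonspecific uptake. Go ahead and report the difference with its uncertainty.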